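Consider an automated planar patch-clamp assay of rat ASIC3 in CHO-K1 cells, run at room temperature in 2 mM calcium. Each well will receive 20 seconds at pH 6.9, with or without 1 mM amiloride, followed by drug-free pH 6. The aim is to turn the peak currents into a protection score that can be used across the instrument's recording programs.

Peak current is the product of channel number, unitary current, opening probability and the fraction still available. Dividing by the same well's response from pH 8, at the same voltage, cancels the first three and leaves availability, A. Protection is then

P(V) = A(amiloride, V) − A(control, V).

Normalization removes driving force, so it is tempting to drop V. But availability depends on the desensitization midpoint, which amiloride moves roughly half a pH unit acidic at −70 mV and barely a tenth at +50 mV with internal sodium.

Therefore, measure P at both voltages, with identical calcium and internal solution across the plate. Confirm that control availability is similar at both and that P is positive at −70 mV.

Why does the shift fade? Most likely it depends on the pore, since depolarization and the pore mutation G445C each weaken block and almost erase it. The actual binding site, and any part played by internal sodium, have yet to be pinned down.

If P persists at +50 mV, compare sodium and potassium internals. If it collapses, score each program at its own voltage.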